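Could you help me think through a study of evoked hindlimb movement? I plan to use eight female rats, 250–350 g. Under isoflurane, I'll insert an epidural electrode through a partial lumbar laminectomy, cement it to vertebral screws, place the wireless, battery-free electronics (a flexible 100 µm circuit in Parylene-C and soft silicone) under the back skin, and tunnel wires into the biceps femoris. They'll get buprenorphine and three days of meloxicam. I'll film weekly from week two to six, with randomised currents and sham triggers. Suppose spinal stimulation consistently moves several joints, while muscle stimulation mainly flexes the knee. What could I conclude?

Lumbar epidural stimulation mainly recruits dorsal root afferents, which activate motor pools across several spinal segments, with more direct motor root recruitment at higher currents. It can therefore move the hip, knee and ankle together. Wires in the biceps femoris excite nearby motor nerve branches, producing a local contraction whose prominent action is knee flexion.

Could carrying the implant distort that comparison? It would have to restrict the limb enough to hide movement at particular joints, and do so differently for the two stimulation sites. A flexible 100 µm circuit in soft silicone, with no battery, is a very small burden under the loose back skin of a 250–350 g rat. By week two, acute surgical soreness should have largely subsided and the analgesics will have cleared. You are also comparing stimulus-locked movements in animals carrying the same hardware in both conditions. If spinal stimulation moves several joints, those joints are evidently free to move during muscle stimulation too.

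You could conclude that the device evokes distinct, repeatable movements from the two sites: spinal stimulation recruits a multi-joint response, while biceps femoris stimulation gives more selective knee flexion. Randomised currents guard against order effects, and an absence of movement on sham triggers would tie the responses to the delivered current. Seeing the same pattern in the eight rats at each weekly session would also show that both stimulation routes remain functional through six weeks after implantation.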